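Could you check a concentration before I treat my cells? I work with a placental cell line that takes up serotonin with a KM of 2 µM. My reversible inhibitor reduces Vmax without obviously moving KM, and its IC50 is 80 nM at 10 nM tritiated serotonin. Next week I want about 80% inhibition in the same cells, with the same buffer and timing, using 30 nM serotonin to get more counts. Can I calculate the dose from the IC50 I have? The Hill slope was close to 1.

Yes, you can use your 80 nM value.

Carrying an IC50 to another substrate concentration becomes risky when the change takes you from well below KM to near or above it. Transporters then accumulate facing inward, and an inhibitor that prefers this conformation gains potency, even if its effect on KM was too small to notice.

Both of your concentrations are far below KM. The fractional saturation, [S]/(KM + [S]), goes from about 0.5% to 1.5%, so nearly all the transporters are at rest in either assay. Your inhibitor meets essentially the same population, and extra curves at high serotonin would not change your dose.

Here is the plan.

1. Use the ordinary relation for a Hill slope of 1, [I] = IC50 × p/(1 − p), where p is the fraction inhibited.
2. For p = 0.8, add four times the IC50, which is 320 nM.
3. Include your normal vehicle and nonspecific uptake wells, and expect about a fifth of specific uptake to remain.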